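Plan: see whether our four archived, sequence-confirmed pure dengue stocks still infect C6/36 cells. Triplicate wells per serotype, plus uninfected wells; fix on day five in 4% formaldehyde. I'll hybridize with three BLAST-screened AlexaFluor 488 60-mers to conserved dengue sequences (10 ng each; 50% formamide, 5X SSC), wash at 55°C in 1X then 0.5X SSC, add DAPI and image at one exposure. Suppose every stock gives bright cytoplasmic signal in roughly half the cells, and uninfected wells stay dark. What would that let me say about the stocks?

Let's follow a virion out of the freezer. If storage has damaged it, it may still carry RNA that our probes recognize, and it may stick to a cell or be taken up. Could that leftover inoculum fool us? It has five days of degradation and dilution among dividing cells ahead of it, and each surviving genome can bind only three probes. We might get faint specks, but filling half the cells with bright cytoplasmic signal would take an implausible amount of input RNA.

An intact virion has a different five days. It enters, fuses with the endosome and starts copying its genome on cytoplasmic membranes, and within a day or two its progeny are reaching other cells. C6/36 cells tolerate dengue well, so they should still be full of viral RNA when the formaldehyde fixes it in place. That matches the signal we're imagining.

Now let's follow a probe. A 60-mer can tolerate some mismatches, so could it settle on a related flavivirus and survive our washes? Possibly, but that virus would have to be present in abundance. Our stocks are sequence-confirmed and pure, and the probes have been screened by BLAST. A resident insect virus in the cell line would also light up the uninfected wells, as would general probe sticking or autofluorescence, yet those wells are dark at the same exposure. Cross-reaction would matter for unknown field samples, but it has no credible source here.

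So we can say that all four stocks still contain infectious dengue that enters and replicates in C6/36 cells. Their serotype identities rest on the earlier sequencing. We can't infer equal titres, or that no titre was lost in storage, because five days of spread can let a weak stock catch up. If we need those numbers, we can run a focus-forming assay on serial dilutions.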